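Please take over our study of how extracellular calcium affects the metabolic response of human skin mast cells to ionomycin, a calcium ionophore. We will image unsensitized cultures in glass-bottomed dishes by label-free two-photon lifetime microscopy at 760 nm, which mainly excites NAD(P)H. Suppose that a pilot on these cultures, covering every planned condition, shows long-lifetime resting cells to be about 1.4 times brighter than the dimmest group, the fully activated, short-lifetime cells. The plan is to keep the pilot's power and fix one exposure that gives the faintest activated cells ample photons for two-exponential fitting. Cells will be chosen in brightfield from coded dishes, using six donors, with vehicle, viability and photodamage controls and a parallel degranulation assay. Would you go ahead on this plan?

My comparison is between cells that differ in brightness as well as lifetime, so I need to know whether brightness alone could move the fitted result. Too few photons would make two-exponential fits unreliable in the activated group, but the exposure is being set for exactly those cells. Everything else will have more than enough.

Could the resting cells then be too bright? In photon counting, high arrival rates favour early photons and shorten the apparent lifetime, which here would shrink the difference between groups. But that distortion depends on photons per laser pulse, and lengthening the exposure at unchanged power does not raise it. I also know NAD(P)H to be a weak emitter, normally giving modest count rates at powers cells tolerate. With only a 1.4-fold range across all planned conditions, I see little room for one group to be counted faithfully while another is badly distorted.

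A longer exposure does add light dose, but every group receives the same illumination, and the photodamage controls address it. Background will be a slightly larger fraction of the dimmer signal, though this small brightness gap and ample signal make it an unlikely source of the effect.

Next I consider what the treatment brings with it. Some calcium ionophores fluoresce enough to contaminate this channel, but as a matter of known chemistry that is a problem with A23187, and much less so with ionomycin. Calcium overload could kill cells and mimic a metabolic shift, which the viability controls should reveal. Degranulation changes a cell's appearance and might influence selection, yet choosing in brightfield from coded dishes keeps me from picking by fluorescence or assigned calcium level. Secretion is also part of the response being studied, and the parallel assay will show how closely lifetime follows it. Six donors provide replication beyond individual cells.

None of these possibilities gives me a good reason to alter the design, and the pilot already covers the relevant cultures and conditions. I am fairly confident in it and would go ahead as written.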